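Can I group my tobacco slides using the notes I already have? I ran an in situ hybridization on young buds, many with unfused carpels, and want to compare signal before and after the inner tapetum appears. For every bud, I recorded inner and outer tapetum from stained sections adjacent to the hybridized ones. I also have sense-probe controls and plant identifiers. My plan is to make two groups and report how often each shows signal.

Yes, your notes support that grouping. Unfused carpels would be a concern if you had used them to infer that the tapetum was absent. Tobacco carpels close slowly enough that the inner tapetum can be present for about two days before fusion under short days. But you read the tapetum directly from neighboring sections of the same anthers, so carpel timing never entered your assignments.

You can proceed with the ordinary comparison.

1. Match each hybridized section to its stained neighbor, making sure that you are looking at the same anther and pollen sac.
2. Assign each bud to a group according to whether your notes show an inner tapetum. Keep the outer tapetum in its own column. List unreadable specimens as unscorable.
3. Hide the group labels and score hybridization signal using one criterion throughout. Judge background against sense controls processed in the same run, and record which cells carry the signal.
4. Combine the sections into one result per bud. Several slices through one anther are repeated views of the same specimen and do not increase your sample size.
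5. For each group, divide the number of buds with signal by the number successfully scored. Report both counts and the number of plants. If you run a statistical test, account for buds that share a plant.
6. Show representative hybridized sections beside their stained neighbors, so that readers can see both the signal and the anatomy behind the assignment.

Name the groups for the presence or absence of the inner tapetum, since that is what you observed. A bud with open carpels and a clear inner tapetum simply belongs with the other buds that have one. You do not need growth measurements or estimated ages to answer this question.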